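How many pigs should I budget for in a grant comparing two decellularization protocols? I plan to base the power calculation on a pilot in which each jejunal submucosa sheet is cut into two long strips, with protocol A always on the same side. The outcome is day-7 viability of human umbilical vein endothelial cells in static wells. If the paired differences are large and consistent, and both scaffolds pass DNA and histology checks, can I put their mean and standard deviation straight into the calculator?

No, because that mean may largely measure where you cut. Smooth and wrinkled regions lie alongside each other in this tissue, and endothelial survival can be much higher on the smooth one even when your quality checks agree. Limited data from Duroc proximal jejunum suggest the gap can reach about 40 percentage points, enough to swamp or reverse a protocol difference. A larger study would just estimate the biased difference more precisely. Don't subtract 40 as a correction, since your gap may differ.

Fix the pilot first. Take off the serosa, cut along the visible border between the regions, and randomize pieces to A and B within each pig and region. Calculate A minus B on day 7 separately for each region.

For 80% power at a two-sided 5% level, start from n ≈ 7.85 × (s/d)². Here s is the standard deviation of those differences across pigs, and d is the smallest difference worth detecting. Refine this with a paired t calculator, since it runs low for small samples. Budget for the largest n among the regions you intend to use.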